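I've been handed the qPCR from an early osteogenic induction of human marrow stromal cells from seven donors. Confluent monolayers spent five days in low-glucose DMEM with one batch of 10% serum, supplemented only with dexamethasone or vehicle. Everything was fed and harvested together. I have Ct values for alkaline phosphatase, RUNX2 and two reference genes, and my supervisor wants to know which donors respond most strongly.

The main job is to compare each donor's induced wells with that donor's own vehicle wells. I'll subtract the mean reference Ct from each target Ct, take induced minus vehicle, and report fold change as 2^(−ΔΔCt), after checking amplification efficiencies and reference stability.

Could the donors have received different phosphate doses? That happens when medium contains β-glycerophosphate. Alkaline phosphatase liberates phosphate at a rate that depends on the donor and stage, feeding knocks the level down, and markers follow. There I'd consider 3 mM sodium phosphate instead, checking spent medium because labs report mixed results.

But these wells got only dexamethasone or vehicle. There is no added substrate for high-enzyme donors to split, and everyone had the same basal phosphate. Nobody is making a claim about mineral, so a calcium-to-phosphate ratio would answer nothing here.

I'll go ahead with the ordinary analysis, plot each donor's response with its replicate spread, and describe the differences as early responses to dexamethasone. The cultures don't need repeating.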